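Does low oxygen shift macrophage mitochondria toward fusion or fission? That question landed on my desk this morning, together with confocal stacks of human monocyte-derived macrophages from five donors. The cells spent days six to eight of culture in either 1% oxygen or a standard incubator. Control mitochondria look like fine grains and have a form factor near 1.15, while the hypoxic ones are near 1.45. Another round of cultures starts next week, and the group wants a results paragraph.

A nearly round mitochondrion can hardly change shape without its form factor going up. The formula is perimeter²/(4π × area), its floor is 1, and my grains are sitting just above that floor. Growing into a tubule would lift the value, but so would putting out a bud or narrowing at the waist before division. I therefore cannot equate 1.45 with fusion. Adding aspect ratio will not help, since all those shapes raise it.

I can start this afternoon by finding the top scorers in the stacks and sorting them into tubules, buds, dumbbells and crowded neighbors. That will only be suggestive, because necks and gaps finer than about 200–250 nm blur away.

What I really need to learn is whether the mitochondria became smaller or longer. I will book transmission electron microscopy for next week's cultures and fix both conditions on day eight, alongside confocal coverslips, so that culture age cannot explain a disagreement. My first target is 100–150 profiles for each condition, drawn from several donors. For each I will take the maximum Feret diameter, the distance between its two farthest edge points. Random cutting angles scatter those values, so I will overlay the distributions in addition to comparing means by donor.

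A shift toward smaller profiles would point to fragmentation despite the higher score. A shift toward longer ones, with continuous tubules, would point to elongation. I will also search the micrographs for mitochondria in autophagic vacuoles and reserve wells for membrane potential, autophagic flux and citrate synthase activity. Lower potential and mass with higher flux would fit fragmentation linked to mitophagy.

The evidence that budding drives such increases is slender and indirect, so I am keeping both outcomes open. My paragraph will report reduced circularity for now, and "consistent with fragmentation" if size falls. Establishing how often mitochondria divide or fuse would take time-lapse recordings.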